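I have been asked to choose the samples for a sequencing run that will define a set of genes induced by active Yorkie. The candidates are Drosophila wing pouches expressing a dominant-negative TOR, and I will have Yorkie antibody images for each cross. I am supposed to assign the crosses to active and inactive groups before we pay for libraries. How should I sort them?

Most people would start by calling the crosses with the most nuclear Yorkie active. That could reverse my gene list, because low TOR in the pouch makes Yorkie more nuclear, and less phosphorylated, while its targets fall. I need to sort by transcription. I will run fj-lacZ and 2B2C-lacZ with each genotype, plus Yorkie RNAi under the same driver and temperature, and keep only reporters that the knockdown lowers. Crosses in which those reporters fall go into the reduced-output group, however bright their nuclei are.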